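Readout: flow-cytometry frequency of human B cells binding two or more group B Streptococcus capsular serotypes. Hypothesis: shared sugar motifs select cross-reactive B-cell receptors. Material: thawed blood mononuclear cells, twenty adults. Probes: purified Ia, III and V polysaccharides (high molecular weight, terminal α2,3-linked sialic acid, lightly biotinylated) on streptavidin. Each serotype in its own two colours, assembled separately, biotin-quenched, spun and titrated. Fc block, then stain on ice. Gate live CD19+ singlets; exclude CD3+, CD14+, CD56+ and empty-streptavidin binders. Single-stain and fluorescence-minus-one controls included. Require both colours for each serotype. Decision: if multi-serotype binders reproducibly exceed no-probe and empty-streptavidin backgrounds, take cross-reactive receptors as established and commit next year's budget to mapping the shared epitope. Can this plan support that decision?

The decision requires that binding to several serotypes be attributable to the B-cell receptor, so other routes to that signal must be excluded.

Two colours per serotype remove most fluorochrome-specific cells, and the empty probe removes streptavidin binders. Separate assembly and biotin quenching limit probe exchange, while spinning and titration limit aggregates. The staining controls address spillover, and the gates remove dead cells, doublets and the main contaminating lineages. Fc block reduces antibody-mediated capture. What remains is probably real binding of polysaccharide to B cells.

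Dual-colour staining identifies antigen-specific cells when the receptor is the only surface molecule likely to bind the antigen. That is reasonable for many protein probes, but these are long, repetitive polymers that all carry terminal α2,3-linked sialic acid. B cells express sialic-acid-binding lectins called Siglecs. CD22 strongly prefers α2,6 linkages, which makes it a poor candidate, but other family members can recognise α2,3 linkages and vary among B-cell subsets. High valency can turn such weak interactions into stable staining, even on ice.

A cell binding through a lectin could take up both colours of all three serotypes, ignore empty streptavidin and appear reproducibly across twenty donors. It would meet every criterion without having a cross-reactive receptor. Neither background control contains polysaccharide, so neither measures this risk.

Competition with unlabelled polysaccharide would not settle it, because both kinds of binding would be inhibited. Removing sialic acid would also be ambiguous, since it may form part of a true antibody epitope. The discriminating test is whether the specificity persists when the receptor is separated from the cell.

The plan can therefore identify candidate cells, but cannot establish cross-reactive receptors. Single multi-serotype binders should be sorted from several donors and their paired heavy and light chains expressed as recombinant antibodies. These should be tested against each polysaccharide in a multivalent format, with an irrelevant antibody as a negative control. The mapping budget should be committed only if individual antibodies bind two or more serotypes.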